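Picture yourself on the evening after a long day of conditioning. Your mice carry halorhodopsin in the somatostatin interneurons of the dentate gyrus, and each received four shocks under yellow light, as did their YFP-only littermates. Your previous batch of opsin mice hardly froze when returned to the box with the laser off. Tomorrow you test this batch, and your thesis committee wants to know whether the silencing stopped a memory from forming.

Another laser-off test cannot settle that. When you silence these interneurons, you release some principal cells from inhibition, and those cells are probably favored for the memory. Tomorrow the box alone may fail to reactivate them. Silence the interneurons again, though, and a mouse that seemed to know nothing may freeze.

So bring the light back, and do it in two places: the training box and a distinctly novel one. Somatostatin silencing can evoke freezing in new surroundings, but other manipulations may restore it only in the original ones. Counterbalance which box comes first. Keep your laser-off test of natural recall, and either run it afterward or counterbalance its position too.

About 24 hours after training, put the tethered mouse in its first box, with no shocks. Record two minutes without light so that generalized freezing settles. Give three minutes of light with the training fibers, wavelength, and power, expecting any rise within about a minute. Finish with two minutes off, then repeat in the other box.

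For every mouse and box, subtract percent freezing in the first off period from percent freezing under light. Compare that change with the YFP littermates, and plot 30-second bins to see onset and reversal.

Could silencing simply make mice freeze? Ideally, you checked before conditioning, with three minutes off and three on. You can still add opsin mice shocked without light. A rise in them suggests a direct behavioral effect.

Now read everything together, remembering that in the training box natural recall can mask a rise and silencing can disrupt recall. Reversible, pairing-dependent freezing in either box shows a stored fear association, though not necessarily one that includes the context. Poor recall everywhere, with verified silencing and controls that learned, fits impaired formation or consolidation without proving it. Laboratories have had mixed results here, so find out how your own preparation behaves.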